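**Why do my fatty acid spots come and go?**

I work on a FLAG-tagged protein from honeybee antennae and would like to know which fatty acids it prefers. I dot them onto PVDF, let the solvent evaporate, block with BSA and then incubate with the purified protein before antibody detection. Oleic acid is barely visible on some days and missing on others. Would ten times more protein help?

**Best answer:** Extra protein invites background and false signals. Try dropping the separate blocking step, which can make lipid signals faint or erratic. The suspected reason is that BSA gets there first and obstructs access.

Prepare 3% BSA in PBS with 0.1% Tween 20 that day, include your protein at 1–5 µg/mL, and only then add the dried membrane. Rock it overnight at 4°C, then wash and detect normally. This has not been widely tested, so run your old order in parallel with the same protein incubation and exposure.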